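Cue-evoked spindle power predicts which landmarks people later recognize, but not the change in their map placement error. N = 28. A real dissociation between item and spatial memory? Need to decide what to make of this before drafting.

Not on this evidence. One significant correlation and one nonsignificant one needn't differ, and at N = 28, an r of .40 has a 95% interval of roughly .03 to .67. Before drafting:

1. Compare the correlations directly with Williams's test or a participant bootstrap, scoring both so higher means better.
2. Check split-half reliability, since placement change may be too noisy to correlate with anything.
3. Make the outcomes comparable. Later recognition includes general memory ability, which a change score largely removes, so adjust both for baseline where possible.
4. Inspect the scatterplots for influential participants.
5. If training was lenient and the baseline had no feedback, also report the distance between each landmark's baseline and later placements, labeled exploratory. Cues may stabilize a slightly wrong location, which change in error can miss.

If the difference survives, call it preliminary evidence of a dissociation. Otherwise, report both intervals and write that spindle power was associated with recognition, while the spatial result was inconclusive.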